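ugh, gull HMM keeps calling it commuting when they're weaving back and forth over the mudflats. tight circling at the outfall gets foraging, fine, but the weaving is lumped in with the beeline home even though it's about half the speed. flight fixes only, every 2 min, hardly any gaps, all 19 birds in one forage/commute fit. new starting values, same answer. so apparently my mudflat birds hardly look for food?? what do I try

Try three states. You're describing tight circling, medium-speed weaving and fast straight flight, and with only two available, the weaving goes to whichever it resembles more. Birds that search more broadly then seem to search less. New starting values can't fix that.

Keep all 19 birds in one fit. Use your foraging estimates as starting values for circling, and take the other two sets from a few obvious beelines and weaves. Weaving should start at about half the beeline step length, with less concentrated turns. Run 20 or so perturbed starts, then map the best fit. If the middle state lands on the weaving and the trips home stay as commuting, count both circling and weaving as probable searching. Trust that check over AIC, which nearly always favours extra states. Report circling, weaving and their total for each bird, and see whether the mudflat birds still come out low.

If the new state instead picks out slow, straight flights, suspect headwinds and add wind support as a covariate on step length. If it mostly picks out particular birds, even on their trips home, allow for individual differences in speed.

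If weaving still won't separate, two-minute fixes may be missing the turns. Add straightness over about ten minutes as another data stream, or hand-label some clear bouts and supply them through knownStates in momentuHMM. Keep habitat out of the classification if you want to compare foraging between habitats afterwards.

Also, gulls on mudflats do much of their feeding on foot, so check the non-flight fixes at low tide before concluding anything about how much those birds forage.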